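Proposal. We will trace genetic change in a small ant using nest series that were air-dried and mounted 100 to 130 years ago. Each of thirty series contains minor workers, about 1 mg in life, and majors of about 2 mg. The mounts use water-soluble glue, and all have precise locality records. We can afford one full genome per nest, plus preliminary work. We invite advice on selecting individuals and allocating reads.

Review. The selection is between bigger and smaller versions of an animal, both preserved by exposure to air. Such preservation is a race between water loss and decomposition, and greater bulk may give decomposition more time.

Majors will look like the safer source of DNA, yet they could have the more fragmented genomes. Choosing them throughout might cost you coverage in many nests, and even persuade you that the collection is too old to use.

Among pinned Drosophila of similar weight, how well a fly was preserved seems more important than how much tissue it had. The heavier females can give most of the weak libraries, while 1 mg males can give good genomes. However, other groups have had mixed results, the role of drying is conjectural, and size has not been disentangled from sex. Your workers are all female and have a different cuticle, so the proposal needs its own test.

Take one minor and one major from each of six nests. Soak them intact in lysis buffer with proteinase K at 56°C for two hours without agitation, sequence lightly, and compare insert length, mapped fraction and duplication between nestmates. Make minors the provisional choice, switching if the pairs favour majors. If the majors do prove poorer, use minors for all thirty nests and set the reserve from their pilot results.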